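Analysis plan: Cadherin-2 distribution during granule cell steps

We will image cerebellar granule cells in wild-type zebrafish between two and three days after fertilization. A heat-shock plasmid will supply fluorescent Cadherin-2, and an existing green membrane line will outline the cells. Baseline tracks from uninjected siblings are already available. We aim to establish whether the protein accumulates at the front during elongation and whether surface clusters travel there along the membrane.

1. Build a reporter lacking both the middle extracellular repeats and the tail. We will keep the signal peptide, prodomain and EC1, delete EC2–EC4, and keep EC5, the transmembrane segment and the charged residues just after it. mCherry will replace the rest. This choice matters most. Surplus full-length protein can arrest migration, while a non-adhesive version with its tail resembles a dominant negative, which probably sequesters catenins. Either could leave us measuring polarized cells that never move. Our reporter should simply accompany native cadherin through lateral association.

2. Induce expression around migration onset. Any switch to a constitutive promoter will require a new tolerance check.

3. Test behavior first. We will score departure, chain formation, speed and direction in the brightest cells and their unlabeled neighbors. An ectodomain-deleted construct with an intact tail will be the positive control for disruption.

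4. Verify association. We will require both colocalization and co-immunoprecipitation with GFP-tagged full-length Cadherin-2.

5. Identify surface signal. The membrane channel will distinguish surface clusters from Golgi and vesicles.

6. Quantify distribution. Each cell will be split into front, middle and rear thirds, with each share calculated as that third's fluorescence divided by the cell total. Resting and elongating phases will be scored separately, since pooling would blur any shift.

7. Track clusters. We will substitute a photoconvertible tag, convert a small membrane patch and follow it for one step, roughly 45–60 minutes.

8. State the limits. The design rests on few recordings in one cell type, and the risk of keeping the tail is inferred from the dominant negative without a matched comparison. Agreement with tagged cadherin does not guarantee the native distribution, which would be better measured with a knock-in. We will draw no conclusions about rescue or tail-dependent regulation.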